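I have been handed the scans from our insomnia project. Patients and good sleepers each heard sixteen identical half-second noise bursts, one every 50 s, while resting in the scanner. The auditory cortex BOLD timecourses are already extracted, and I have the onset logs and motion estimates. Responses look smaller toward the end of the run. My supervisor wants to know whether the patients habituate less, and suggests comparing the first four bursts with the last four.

Could anything besides habituation make the late responses smaller? I would worry if the sounds came in rapid blocks. There, each response's undershoot subtracts from those that follow, so a group with shallower undershoots can seem to habituate less. I would then need to measure the post-block dip and account for it.

These bursts are 50 s apart, though. The response to a brief sound, including its undershoot, is essentially over in about 30 s. Each burst starts from a recovered baseline, so nothing accumulates, and the suggested comparison is appropriate.

I will fit a GLM with separate regressors for the first four, middle eight, and last four bursts, plus the usual motion and drift terms. For each person, I will calculate late minus early amplitude in percent signal change. Then I will compare that difference between groups with Welch's t-test and a confidence interval, reporting early amplitudes alongside it. If the groups start similarly and the patients decline less, I will read that as reduced habituation of their response.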